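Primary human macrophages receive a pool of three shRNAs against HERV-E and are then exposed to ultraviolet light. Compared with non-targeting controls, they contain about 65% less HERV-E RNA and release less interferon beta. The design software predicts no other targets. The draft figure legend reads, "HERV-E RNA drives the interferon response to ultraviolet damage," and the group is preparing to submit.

Question 1. What does the legend assume?

Answer. It assumes that HERV-E was the only endogenous retrovirus reduced. Unmatched families can also fall, possibly because less retroviral double-stranded RNA means less interferon and NF-κB activity at their promoters. Design software cannot see that route. Support for the effect is sparse, so these macrophages need their own test.

Question 2. Which experiment tests the assumption?

Answer. Quantify roughly five additional families, chosen for expression or ultraviolet inducibility regardless of resemblance to HERV-E. Use primers that recognize conserved parts of each family's sequence clusters but not HERV-E. Split the pool into single hairpins, assay exposed and unexposed cells, and include no-reverse-transcriptase reactions. Subtract the reference-gene Ct from each family's Ct, then subtract the corresponding control value to obtain ΔΔCt. The fraction left is 2^(−ΔΔCt).

Question 3. Suppose two distant families clearly fall, while a third has a confidence interval of 0.5 to 1.3. What should the legend say?

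Answer. It should say, "Targeting HERV-E reduced several retroviral families and interferon release." The third family remains unresolved, because it could have halved.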